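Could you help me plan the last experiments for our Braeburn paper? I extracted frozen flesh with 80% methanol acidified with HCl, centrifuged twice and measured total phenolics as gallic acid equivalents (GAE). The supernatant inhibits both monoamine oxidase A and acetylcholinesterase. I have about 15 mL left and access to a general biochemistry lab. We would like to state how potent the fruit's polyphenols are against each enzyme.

Spend that material on separating protein from polyphenols. Apple thaumatin-like protein can stay dissolved through your procedure, and its fraction inhibits both enzymes, so crude GAE values may miscredit activity. The evidence covers only one cultivar, so begin by checking yours.

1. Examine extract from 20–35 mg of flesh by reducing 15% SDS-PAGE. Look for a Coomassie band at roughly 33 kDa.

2. Inject 1 mL onto a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, containing 100 mM NaCl. Follow absorbance at 280 nm, expecting protein near 0.6 column volumes.

3. Continue through the polyphenols, expected around 0.9 and 1.3 volumes. Release the remainder with 1 mL of 1 M NaOH and neutralise immediately, because alkali degrades phenolics.

4. Verify that those pools are band-free and redetermine GAE. Quantify protein by Bradford, cross-checking band intensity because polyphenols interfere.

5. Test every fraction and the crude extract against matched buffer blanks.

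Quote polyphenol potency from the cleaned pools and protein potency in protein units. Avoid correcting the crude value arithmetically, since the effects may not add.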